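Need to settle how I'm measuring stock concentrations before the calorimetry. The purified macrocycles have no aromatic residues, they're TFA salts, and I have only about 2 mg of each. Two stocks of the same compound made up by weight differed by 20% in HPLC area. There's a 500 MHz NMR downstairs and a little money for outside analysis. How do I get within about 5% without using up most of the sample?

Use quantitative proton NMR, which typically gives 2 to 3% and ignores the counterion, water and weighing errors affecting your stocks.

1. Dissolve each sample in 600 µL of D2O, or DMSO-d6 if necessary.
2. Calibrate externally against certified maleic acid in the same solvent (PULCON/ERETIC2), keeping your sample uncontaminated.
3. Tune each tube, calibrate the 90° pulse, and collect about 64 scans with a 30 to 60 second delay. Integrate resolved, nonexchangeable signals with signal-to-noise above 150.
4. Dilute this same solution for calorimetry, matching solvent content and pH between cell and syringe, since residual TFA adds heat.

Inject an aliquot to calibrate HPLC area for future stocks. If signals overlap badly, outsource amino acid analysis on about 50 µg, provided hydrolysis releases a stable standard residue.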